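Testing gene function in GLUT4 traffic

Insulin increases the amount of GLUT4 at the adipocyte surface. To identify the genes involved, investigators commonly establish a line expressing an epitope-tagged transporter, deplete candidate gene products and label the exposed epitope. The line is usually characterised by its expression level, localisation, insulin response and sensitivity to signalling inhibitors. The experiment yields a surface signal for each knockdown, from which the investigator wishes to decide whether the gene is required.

Such characterisation does not demonstrate sensitivity to gene depletion. A reporter satisfying every criterion may largely miss changes that occur in the endogenous transporter. Measuring endogenous GLUT4 in parental cells is therefore preferable. Where a reporter is necessary, it should be qualified against those cells.

The comparison begins with parallel siRNA transfection of differentiated adipocytes from both lines, using about ten regulators such as Rab10, Stx16, Trarg1, Stx6 and Vps45. Depletion must be comparable. Akt1/2 and Tbc1d4 are unreliable positive controls. Cultures are then exposed for 20 minutes to zero, submaximal (0.5–1 nM) and maximal (100 nM) insulin in bicarbonate-buffered medium.

Parental mouse cells are labelled with a conformation-sensitive surface antibody, LM048, before fixation, in the cold and without glucose. Insulin should raise staining roughly fivefold, and GLUT4 depletion should lower it. Antibodies require validation in each cell type. Where none works, plasma membrane fractionation supported by glucose uptake is the alternative. Reporter cells are labelled through their tag. Surface transferrin receptor (TfR) is co-stained in both lines, and total GLUT4 is measured to reveal protein loss.

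Two calculations follow for each cargo and dose, the first within each line and the second across knockdowns:

Response = knockdown signal / non-targeting signal

Reporter-line response = intercept + slope × parental response

An acceptable reporter has a slope approaching one and scatter consistent with replicate noise. TfR makes a failure interpretable because it is endogenous in both lines. Agreement for TfR with a flat GLUT4 slope implicates the reporter, whereas flat slopes for both direct attention to transfection or noise. Rescaling cannot repair poor agreement.

Important negatives should be repeated on endogenous GLUT4 in parental cells before residual protein or redundancy is invoked. Direct evidence of this insensitivity is limited to one construct and cell model, and reporters may remain adequate for acute inhibitor experiments.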